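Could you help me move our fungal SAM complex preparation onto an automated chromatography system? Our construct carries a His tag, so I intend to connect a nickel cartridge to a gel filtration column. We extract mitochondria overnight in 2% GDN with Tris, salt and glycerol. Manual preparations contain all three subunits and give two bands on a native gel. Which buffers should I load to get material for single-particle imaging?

The most important change comes before the instrument: put 200 mM arginine in the extraction buffer, ahead of the detergent. Your upper band may be the inverted dimer that SAM forms in detergent, and having the system discard it would waste protein.

1. Recheck that the buffer is at pH 8.0, then extract in the cold.
2. Wash the cartridge with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 0.02% GDN, 200 mM arginine and 20 mM imidazole. Use no EDTA.
3. Elute in the same buffer with 300 mM imidazole.
4. Run gel filtration without arginine, in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN.

This adapts a Strep-Tactin procedure and is untested on nickel, where arginine can weaken binding. Run a pilot and examine the flow-through and washes. If losses are heavy, lower the imidazole, lower the arginine or change tags.

Compare concentrated products made with and without arginine by blue-native PAGE, and verify the subunits by SDS-PAGE. Expect a shift toward single complexes, with some pairs remaining.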